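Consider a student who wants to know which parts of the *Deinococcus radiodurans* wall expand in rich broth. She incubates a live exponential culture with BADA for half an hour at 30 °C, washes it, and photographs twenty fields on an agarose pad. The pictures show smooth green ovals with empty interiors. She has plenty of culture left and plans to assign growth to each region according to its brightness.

Brightness would mislead her, because this pulse leaves the septa of this species essentially unlabeled even though they grow. One oval may be two sisters. She should repeat the pulse, adding 15 µM Nile Red for the final 15 minutes, then wash and confirm that the septa are red only. She then measures one cell's green wall and red-only septum. One doubling later, she measures green and red-only stretches around a daughter pair at the same stage, excluding its new septum. Across many cells, provided the label stays put, whichever length increases marks a growing region.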